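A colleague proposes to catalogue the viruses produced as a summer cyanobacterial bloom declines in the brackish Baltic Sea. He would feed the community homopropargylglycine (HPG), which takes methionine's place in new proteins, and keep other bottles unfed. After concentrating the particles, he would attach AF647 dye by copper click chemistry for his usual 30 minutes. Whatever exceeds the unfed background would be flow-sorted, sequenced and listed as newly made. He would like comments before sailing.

He should compare his half-hour reaction with a six-hour one on the first sample, and let the outcome set the schedule. In seawater from the Pacific coast, six hours makes new viruses brighter and background dimmer while leaving their DNA fit for sequencing, and 30 minutes can fail to reveal them. On the Mediterranean coast, 30 minutes is sufficient. Which pattern Baltic water follows is an open question. If it is the Pacific one, his catalogue could omit viruses that really were produced.

I suggest this procedure.

1. Hold bottles for five days at the bloom's temperature and light cycle, with 10 µM HPG or none.
2. Concentrate and wash on 100 kDa filters, using 0.02 µm-filtered phosphate-buffered saline. Halve each concentrate to obtain four tubes.
3. Purge buffers and fresh reagents with argon. Bring each tube to 250 µL containing 0.5 mM CuSO₄, 2.5 mM of the ligand THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide.
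4. React one fed and one unfed tube for 30 minutes, and the other pair for six hours, all sealed in the dark at room temperature.
5. Wash identically, add the nucleic acid stain SYBR Gold, and look for both dyes by microscopy.
6. Record AF647 against side scatter without changing instrument settings. Gate each fed tube against its own unfed partner, then compare positive counts and separation. For poor resolution, he can try a 0.2 µm filter, at the cost of most cells and many giant viruses.

Failure at both times should send him to check HPG incorporation by cells, reagent freshness and leftover dye. A tie, or an advantage for the short reaction, means keeping his routine. If the long reaction separates better, he should lyse a small sort, perform multiple displacement amplification and sequence it. With viral sequences in hand, he should use six hours for the catalogue.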